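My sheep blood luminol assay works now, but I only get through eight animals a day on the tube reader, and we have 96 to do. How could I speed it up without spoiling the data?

Interleave the tubes, so the reader isn't tied up following one sample. Keep them in a 37 °C block beside it, start one every 30 seconds, and read each for five to ten seconds in the same order every five minutes. That fits ten tubes per run, or three sheep with duplicate stimulated tubes and one unstimulated tube each. With runs of about 45 minutes, eight runs gives you 24 sheep a day and finishes the job in four days.

First check that this preserves the result by thinning your existing curves to five-minute points and comparing the areas. Then run a few sheep both ways. If the peak is too sharp, read fewer tubes more often.

If you can borrow a heated plate luminometer, that is faster still. A white plate takes 20 or more sheep with replicates, using a multichannel pipette to add the stimulus. Don't mix instruments within the study.

The main risk is ageing blood, so bleed in small batches and keep the delay to assay consistent, ideally under two hours. Spread treatment groups across runs and days, use single-use aliquots from one reagent batch, and include a fresh sample from the same reference sheep daily to flag drift.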